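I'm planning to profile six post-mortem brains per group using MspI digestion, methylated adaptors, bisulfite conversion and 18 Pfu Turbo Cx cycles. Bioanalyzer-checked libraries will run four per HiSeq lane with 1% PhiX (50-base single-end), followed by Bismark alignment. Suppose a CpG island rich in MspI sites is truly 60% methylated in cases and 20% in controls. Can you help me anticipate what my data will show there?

Your island should enter both groups' libraries equally well, because MspI cuts CCGG whether or not the internal CpG is methylated. Very closely spaced sites give fragments too short to recover or map, but those gaps will be shared.

One concern is that nearly every read starts with CGG or TGG, whereas the HiSeq locates clusters and calibrates base calling best on balanced sequence. A 1% PhiX spike adds little balance, so yield and quality can fall, sometimes substantially with dense clustering or older software. However, this mainly costs depth. To erase your contrast, filtering would have to favour methylated reads about sixfold more in one group than the other, which is implausible when cases and controls share lanes. Ask the facility whether its instrument needs lighter loading or more PhiX.

Amplification bias need not cancel, because methylated and unmethylated molecules have different sequences after conversion. Still, even a twofold cumulative preference for unmethylated templates over 18 cycles would give about 43% versus 11%, and the reverse preference would give 75% versus 33%. The difference stays large either way.

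End repair also inserts an unmethylated cytosine at the fragment's far MspI site, which 50-base reads reach in short fragments. This dilutes both groups proportionally, so cases lose more percentage points. If a tenth of calls came from those positions, you would see 54% versus 18%. Trimming adaptors and the two filled-in bases, as Trim Galore's RRBS mode does, removes this artefact.

I would expect a well-covered island that is clearly more methylated in cases, at roughly 60% versus 20% across many neighbouring CpGs, with some scatter between sites and donors. Mix the groups across your three lanes, trim before Bismark, and skip position-based deduplication, since independent MspI fragments naturally share start coordinates.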